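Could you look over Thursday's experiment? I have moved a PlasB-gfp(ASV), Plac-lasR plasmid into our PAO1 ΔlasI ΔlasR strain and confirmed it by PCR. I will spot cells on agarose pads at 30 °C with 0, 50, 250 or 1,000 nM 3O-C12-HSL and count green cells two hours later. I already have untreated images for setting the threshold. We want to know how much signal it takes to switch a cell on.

The most important change is to put the reporter into ΔlasI with chromosomal lasR intact. PCR shows that the plasmid is present, but its lac promoter may make too little LasR for any visible response.

Spend Thursday comparing the two hosts after six hours with solvent or 1 µM signal. Such cassettes work in some labs and fail in others, so yours needs its own test. If only the single mutant lights up, proceed with that strain.

Then make time courses from uninduced exponential cells at low and high doses, lasting six hours or longer, and choose an endpoint that suits both. The tagged GFP can persist with a half-life of roughly six hours, which delays the plateau. Weakly stimulated cells also cross the threshold later, so counting at two hours understates sensitivity.

Your highest dose may still be on the slope. Try a logarithmic series from 1 nM through at least 10 µM, plus solvent. Once you see it level off, concentrate pads around half-maximum. Record growth and intensity too, because growth dilutes GFP and the green fraction saturates before brightness does.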